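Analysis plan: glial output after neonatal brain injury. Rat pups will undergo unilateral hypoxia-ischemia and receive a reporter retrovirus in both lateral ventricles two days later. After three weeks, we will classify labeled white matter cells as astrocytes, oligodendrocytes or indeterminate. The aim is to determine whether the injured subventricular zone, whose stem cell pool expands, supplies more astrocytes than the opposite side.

We expect fewer labeled cells on the injured side, probably because the insult kills the dividing progenitors that the virus infects, while the expanding stem cells remain rare. Evidence for this is limited, so a pilot harvested 48 hours after injection will estimate R, the injured labeled count divided by the contralateral count. We will sample roughly 1/R times as much injured tissue.

Percentages alone would hide the smaller total. We will therefore remeasure R in endpoint white matter and report more labeled astrocytes only if R × (injured astrocyte fraction / contralateral astrocyte fraction) exceeds 1.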